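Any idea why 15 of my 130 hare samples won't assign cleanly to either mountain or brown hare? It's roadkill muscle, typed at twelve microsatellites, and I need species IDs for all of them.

Some are probably real hybrids, since these species interbreed where they meet, but check DNA quality first.

1. Hybrids should have complete, repeatable genotypes and come mostly from areas of present or past overlap. Run NewHybrids and Structure with pure references, and treat disagreements as unresolved.
2. Degraded or contaminated roadkill gives missing long alleles or extra peaks. Re-extract from ear or clean deep muscle and type in triplicate.
3. Twelve loci may lack power when alleles are shared, so NewHybrids can call pure hares hybrids. Simulate pure animals from your references and see how many assign equally badly. If it's around one in ten, that could explain your 15.

Sorting the 15 by missing data and mapping them is the quickest start. For apparent hybrids and any still unresolved, use diagnostic SNPs and report confirmed hybrids as such. Don't let mitochondrial DNA decide, because brown hares can carry mountain hare haplotypes.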